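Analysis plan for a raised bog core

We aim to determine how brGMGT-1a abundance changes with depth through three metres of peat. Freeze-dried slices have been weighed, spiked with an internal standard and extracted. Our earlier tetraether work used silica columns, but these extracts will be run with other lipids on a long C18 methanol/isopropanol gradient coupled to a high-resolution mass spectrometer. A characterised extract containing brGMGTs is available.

The obvious starting point would be a window several minutes ahead of brGDGT-1a, since reversing the phase often reverses elution order and bridged isoprenoids do emerge early on C18. Such a window risks a false absence throughout the core. The better expectation is that brGMGT-1a trails brGDGT-1a very closely, forming a double peak at about +0.4 and +0.7 minutes.

1. In each run, we will find brGDGT-1a at m/z 1022.010 and express retention relative to its apex.

2. We will plot m/z 1019.994 and examine the next minute first, including the region under the brGDGT-1a tail. We will then review the whole chromatogram for further candidates.

3. Extraction tolerances will stay near 3 ppm. The second carbon-13 isotope peak of the bridged lipid falls only about 9 ppm below brGDGT-1a, so broad windows would mix their signals.

4. We will fragment every candidate. Ready loss of a whole alkyl chain will point to an unbridged lipid such as brGDGT-1b, which has an identical formula. Suppression of that loss will support a bridge. Mass and position alone will not count as identification.

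5. We will run the characterised extract on both silica and C18, compare the distributions and record our own offsets. The expected values derive from marine material on one gradient, and peat may contain different isomers that alter the spacing or splitting.

6. We will integrate both peaks once confirmed, without matching them to particular normal-phase isomers. The summed [M+H]⁺, [M+NH₄]⁺ and [M+Na]⁺ areas will be divided by the internal standard area and dry peat mass.

The resulting profile will show relative change with depth. Without response factors, it will not give true ratios between compounds. Any more highly methylated brGMGTs will need their own verification.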